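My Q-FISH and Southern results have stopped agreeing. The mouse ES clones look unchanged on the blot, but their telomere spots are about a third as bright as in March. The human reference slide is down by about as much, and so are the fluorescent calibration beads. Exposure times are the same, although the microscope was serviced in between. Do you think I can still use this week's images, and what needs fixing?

You can probably use them for relative lengths after normalization. Beads don't depend on hybridization, so their dimming along with both sets of slides points to the microscope, and the Southern is probably right that your clones are unchanged.

Subtract background, then divide each clone's intensity by the human reference from the same session, doing likewise for March. If those ratios hold steady and bead normalization agrees, the means are usable. Don't score signal-free ends or the shortest telomeres, because scaling can't recover spots lost below detection. If you detect fewer spots per metaphase than in March, the means will be biased upward too, so reimage.

Ask what was changed during the service, then check these using the beads:

1. The illumination may be weaker. A misaligned lamp, poorly seated light guide, reset LED power, partly closed aperture or inserted neutral density filter could each do this. Realign or restore as needed.

2. The camera settings may have reset. Compare gain, binning, bit depth and readout mode with the March metadata. This takes minutes, so do it first.

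3. The emission path may have changed. Confirm that the filter cube is the same and that the port sends all the light to the camera.

4. The objective may need attention. Clean it, use the same oil, and check any iris or correction collar, especially if the beads look blurred.

A power reading at the objective separates illumination from detection problems if you have an earlier value. Also image a uniform fluorescent slide before adjusting anything, since uneven illumination would require flat-field correction of this week's images.

If the beads don't recover, try a fresh bead slide and call the engineer back. Meanwhile, keep your slides cold and dark. You can reimage them with the reference on another microscope, or at about three times the exposure while avoiding saturation. Leftover March pellets hybridized alongside the current ones would give you the cleanest comparison.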